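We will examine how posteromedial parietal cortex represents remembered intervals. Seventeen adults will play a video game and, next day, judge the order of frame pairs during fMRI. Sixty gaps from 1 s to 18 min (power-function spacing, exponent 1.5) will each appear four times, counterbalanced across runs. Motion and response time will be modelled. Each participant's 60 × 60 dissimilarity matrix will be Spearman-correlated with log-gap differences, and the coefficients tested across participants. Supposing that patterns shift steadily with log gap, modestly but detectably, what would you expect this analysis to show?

If patterns shift steadily with log gap, pairs of conditions further apart on that scale will tend to be more dissimilar, which is the ordering this analysis tests. Could the longest gaps carry the correlation through a few extreme comparisons? That is unlikely here. The logarithm compresses the long end, so 9 and 18 minutes differ no more than 1 and 2 seconds do. Spearman correlation then converts the 1,770 pairs to ranks, limiting the weight of any extreme value, and the sixty gaps supply many intermediate comparisons. Under your supposition, long-versus-short differences are also part of the real gradient.

Four presentations per gap will give noisy patterns, keeping individual coefficients low. Counterbalancing and modelling motion and response time address the main nuisance effects, and testing one coefficient per participant avoids treating matrix entries as independent.

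I would expect small positive correlations in most participants and a group mean reliably above zero, consistent with a graded representation of remembered interval in posteromedial parietal cortex.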